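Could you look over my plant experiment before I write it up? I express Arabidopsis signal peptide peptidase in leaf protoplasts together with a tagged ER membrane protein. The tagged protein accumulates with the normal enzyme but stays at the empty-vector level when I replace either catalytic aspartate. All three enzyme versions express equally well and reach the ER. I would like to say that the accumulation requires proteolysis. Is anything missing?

You need another mutant. Those aspartates may also hold and shelter your protein without cutting it, so both replacements could mislead you identically.

Alter the conserved PAL motif, leaving the aspartates intact. Choose a variant that expresses and localizes normally but cannot cleave a known substrate. Repeat your blots with it, and co-immunoprecipitate every version with your protein, correcting for target recovered.

Accumulation with that variant means proteolysis is dispensable. If all inactive versions bind but give no accumulation, favor proteolysis. If they all lose binding as well, you cannot yet decide.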